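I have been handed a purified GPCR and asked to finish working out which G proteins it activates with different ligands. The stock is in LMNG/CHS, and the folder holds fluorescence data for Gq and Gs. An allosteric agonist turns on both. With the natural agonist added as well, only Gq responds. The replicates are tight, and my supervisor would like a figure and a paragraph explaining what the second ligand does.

My first thought is that the two ligands select a shape that Gs cannot use. But every well contained receptor in micelles, and detergent can knock out just one response under just one condition. The healthy Gq signal does not settle this, and neither do the CHS or the small error bars. What I need most is the same comparison in a bilayer.

I will begin by checking stability, holding aliquots at several temperatures for 30 minutes and finding where half the radioligand binding is left. My assays must run comfortably colder than that.

Then I will split one preparation, keeping half in detergent and putting half into 12% DMPC:CHAPSO bicelles at 2.8:1. That way a batch difference cannot pose as a lipid effect. Each half gets both G proteins with buffer, either ligand and the pair, titrated to saturation. I will try 20 nM receptor with 100 nM each of heterotrimer and BODIPY-FL GTPγS, at 15 °C for 10 minutes. Each environment supplies its own ligand-free control for Dunnett's test.

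Next come cells, with IP1 reporting Gq and cAMP reporting Gs. I must remember the pair of ligands, since separate additions would miss the question. If our construct is truncated, I will add the full-length version, as the tail can affect coupling. If the natural agonist is glutamate, I will coexpress a transporter to lower its background level.

What will I write? If Gs responds in bicelles, I will say that its loss depends on the surroundings. If it is missing there and in cells, I can argue that the ligands direct selectivity. I cannot predict which, because support for the detergent effect is slim and its mechanism unknown. Today's paragraph can say only that Gs activation was undetectable in LMNG/CHS, possibly for lack of a bilayer, and that a lipid test is needed.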